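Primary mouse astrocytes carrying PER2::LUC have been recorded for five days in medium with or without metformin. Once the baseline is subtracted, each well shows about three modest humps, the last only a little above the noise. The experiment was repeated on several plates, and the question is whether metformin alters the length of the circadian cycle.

Compare treated and control wells separately by peak spacing, trough spacing, rising mean-crossings, falling mean-crossings, and a damped cosine fit before naming a direction.

To see why, write the time of a landmark in cycle i as tᵢ = t₀ + iτ + dᵢ, where τ is the true period and dᵢ is displacement caused by changing shape. Averaging successive intervals over n landmarks cancels the middle terms:

Estimated period = τ + (dₙ − d₁)/(n − 1).

With three landmarks, half the net displacement becomes error. Each kind of landmark has its own displacement, so metformin could delay one and advance another. Replication preserves shared errors, allowing opposite effects both to reach significance. Fitting A·exp(−kt)·cos(2πt/τ + φ) cannot arbitrate, because it assumes a fixed shape.

Therefore, calculate all five over one window, permute labels within independent experiments, and apply a Bonferroni correction. Matching signs support a direction, a lone effect is tentative, and significant opposing effects leave the question unresolved. The algebra shows that reversal is possible, but not how common it is, so check with another reporter.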